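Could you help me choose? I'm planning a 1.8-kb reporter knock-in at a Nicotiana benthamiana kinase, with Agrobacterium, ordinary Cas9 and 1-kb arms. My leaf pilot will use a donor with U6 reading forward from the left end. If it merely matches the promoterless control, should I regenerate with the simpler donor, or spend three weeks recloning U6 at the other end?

You would be judging an optional part on one of its possible placements. That risks throwing away something useful, because a null in one spot leaves the others untested. Here, dropping U6 could cost you the project: a promoterless donor can leave you with no knock-ins among a hundred regenerants.

Reclone, ideally before the pilot. Even with 2 kb of insert, U6 reading backward from outside the right arm can lift knock-in about fourfold where the left-end version does nothing. Nobody knows why, and only one locus supports the comparison. Run both ends and the control together with identical guides and nuclease, read an intron-containing, in-frame reporter at two days, and do this three times independently. Regenerate with whichever donor gives the highest ratio to the control.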